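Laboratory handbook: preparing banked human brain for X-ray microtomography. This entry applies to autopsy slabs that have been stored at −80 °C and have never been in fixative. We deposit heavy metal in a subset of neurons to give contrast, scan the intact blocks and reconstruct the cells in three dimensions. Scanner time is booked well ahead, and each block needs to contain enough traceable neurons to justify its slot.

Temperature matters most. Ordinary warm Golgi-Cox incubation lets thawed tissue digest itself, and even room temperature can cut the yield of neurons roughly fourfold. No scan can recover those cells.

1. **Book the scan at least five weeks ahead.** Impregnation near 0 °C is slow.
2. **Make up and precool the stain.** Use 1% each of potassium chromate, potassium dichromate and mercuric chloride, following local rules for toxic chemicals and unfixed human tissue. Do not substitute a silver nitrate recipe, which mostly labels vessels when cold.
3. **Trim to 3 mm with minimal thawing, and immerse immediately.** Decay probably outruns penetration, so warm handling is costly. Include a spare piece for inspection.
4. **Stand the closed jar in ice water, away from light.** This restrains breakdown while the metal moves inward. Arrange ice refills, including weekends. If that is impossible, refrigeration at 4 °C retains most of the benefit.
5. **Exchange the stain on days 1, 8, 15, 22 and 28.** Cool each batch beforehand so that replenishing the reagents does not warm the sample.
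6. **Finish on day 30.** Stopping at day 15 gives a similar number of cells, but they are less completely filled.
7. **Embed the scanning blocks in paraffin.** Give the spare three days in 30% sucrose to protect it during cryosectioning.
8. **Inspect 100 µm sections of the spare optically.** Score somata per field, Sholl intersections and spines per 100 µm. Base acceptance on the last two, which keep improving after soma numbers settle.
9. **Exclude vessels from reconstructions.** Some take up stain in unperfused brain. Confirm separately that the scanner resolves spines.

Cold preparation may leave the outermost dendrites unfilled. Its advantage is supported by few samples, largely cerebellum, and is unquantified in frontal cortex. For a new region, or where total reach matters, include a warmer piece matched for donor, region and depth.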